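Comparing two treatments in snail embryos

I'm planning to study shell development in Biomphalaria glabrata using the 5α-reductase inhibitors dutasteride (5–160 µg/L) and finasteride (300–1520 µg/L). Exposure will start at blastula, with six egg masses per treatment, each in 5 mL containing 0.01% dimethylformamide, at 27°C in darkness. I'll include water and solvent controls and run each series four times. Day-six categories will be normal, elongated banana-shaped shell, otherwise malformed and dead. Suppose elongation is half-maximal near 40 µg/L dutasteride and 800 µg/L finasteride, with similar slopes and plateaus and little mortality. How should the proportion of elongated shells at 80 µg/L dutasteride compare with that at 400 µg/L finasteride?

The proportion of elongated shells should be clearly higher at 80 µg/L dutasteride than at 400 µg/L finasteride, probably by a factor of roughly two to four for ordinary dose-response slopes.

What matters is where each concentration sits on its own curve. Dutasteride at 80 µg/L is twice its half-maximal concentration, so it should give more than half of the maximum response. Finasteride at 400 µg/L is half of its half-maximal concentration, so it should give less than half. Although the finasteride concentration is five times higher by mass, dutasteride is about twenty times more potent on that basis, leaving a fourfold advantage in effective dose.

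The size of the gap depends on the shared slope. With a Hill slope of 1 and negligible background elongation, the responses would be about 67% and 33% of the plateau. With a slope of 2, they would be about 80% and 20%, and steeper curves would separate them further. These are fractions of the plateau, so if elongation levels off at 90% of embryos, the second example corresponds to about 72% versus 18%. With little mortality, selective loss of affected embryos will not appreciably distort the comparison.

You might wonder whether elongation is simply a general response to chemical stress. Your solvent controls address the dimethylformamide, which is the same in both treatments, and you score elongation separately from other malformations and death. A distinctive shape produced by two inhibitors at largely nonlethal concentrations fits a shared action, although it does not identify the target. More importantly, the prediction rests on the elongation curves themselves, so the ranking holds whatever the mechanism.

When you estimate the difference, treat egg masses as the replicates and account for the four runs, since embryos within a mass are not independent.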